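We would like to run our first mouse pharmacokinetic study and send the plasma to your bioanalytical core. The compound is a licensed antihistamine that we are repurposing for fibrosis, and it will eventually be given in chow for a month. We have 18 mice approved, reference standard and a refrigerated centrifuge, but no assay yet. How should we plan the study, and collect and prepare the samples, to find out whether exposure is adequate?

I would spend most of the mice on a short chow study, since a single gavage curve predicts dietary exposure poorly. First define adequate, ideally as an unbound concentration that stays above your antifibrotic EC50, which may far exceed antihistamine levels.

Send us the reference standard before dosing anything, and allow a few weeks for LC-MS/MS development. We will need blank mouse plasma, an internal standard (preferably deuterated) and your target concentration. Include any active metabolite, since drugs such as loratadine are extensively converted, and check plasma stability and mouse protein binding.

Using the strain and sex of your fibrosis model, I would allocate the mice as follows:

- Give six a single gavage at a published tolerated dose, often around 10 mg/kg. Bleed three at 0.25, 1 and 4 hours, and three at 0.5, 2 and 8 hours, with terminal samples at 24 hours.
- Feed twelve medicated chow for seven days, four at each of three doses about threefold apart. Sample late in the dark phase and late in the light phase for approximate peak and trough, then collect the target organ. You need both times because mice eat mainly at night, so a drug with a half-life of a few hours can fall below target by afternoon despite a full daily intake.

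A 25 g mouse eating 3.5 g daily needs about 70 mg/kg of diet to receive 10 mg/kg/day. Weigh mice and food daily to catch aversion, and confirm that the drug survives pelleting.

Handle every sample the same way:

- Collect about 40 µL from the saphenous vein into K2EDTA, keeping total survival sampling below 10% of blood volume and within your protocol.
- Keep it on ice and spin within 30 minutes at 2,000 g for 10 minutes at 4°C.
- Freeze the plasma in labeled polypropylene tubes at -80°C, noting actual times and hemolysis. Send it on dry ice, and leave extraction to us.

Change gloves and clean the skin before bleeding, because chow dust easily contaminates samples. Choose the lowest tolerated dose whose unbound trough covers your target. If none does and the half-life is short, consider an osmotic minipump, since more drug in the chow risks toxic night peaks. If mice reject the chow, try twice-daily gavage, provided the half-life is long enough to bridge the doses.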